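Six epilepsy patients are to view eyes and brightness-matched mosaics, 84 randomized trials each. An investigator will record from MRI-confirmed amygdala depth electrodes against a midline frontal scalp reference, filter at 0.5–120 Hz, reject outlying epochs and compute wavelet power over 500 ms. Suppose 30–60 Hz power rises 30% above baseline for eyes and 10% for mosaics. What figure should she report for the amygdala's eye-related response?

Baseline-normalized wavelet power, familiar from scalp recordings, assumes that the reference contributes little to the change and that the baseline represents reasonably normal tissue. Here the active contact lies inside the structure of interest, where field potentials are usually several times larger than at the scalp. That favours the first assumption.

The frontal reference could nevertheless introduce cortical or muscle activity, and small saccades generate gamma-band transients that can reach both the scalp and anterior temporal contacts. Anything equal between conditions largely drops out of the comparison, so a contaminant would need to differ between eyes and mosaics by a fifth of the total baseline power. If outside sources supply roughly a tenth of that baseline, their eye-specific increase would have to be about twice their own resting power, averaged over the window. Different saccade patterns could contribute something, but are unlikely to produce that much during brief viewing with steady fixation. Subtracting adjacent contacts in the existing recordings provides a useful check, since a local response should generally persist while a common signal cancels.

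Epileptic tissue could also violate the baseline assumption, because interictal spikes contain broadband power. However, randomization spreads spontaneous spikes across conditions and epoch rejection removes the large ones, so they are unlikely to create a consistent preference for eyes.

The figure to report is the contrast with mosaics: about 20 percentage points of baseline power at 30–60 Hz, equivalent to about 18% more power for eyes (1.30/1.10), or 0.7 dB. The full 30% includes the response to a visual stimulus appearing at all. She should give both condition values, state the reference, and calculate the confidence interval across the six patients.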